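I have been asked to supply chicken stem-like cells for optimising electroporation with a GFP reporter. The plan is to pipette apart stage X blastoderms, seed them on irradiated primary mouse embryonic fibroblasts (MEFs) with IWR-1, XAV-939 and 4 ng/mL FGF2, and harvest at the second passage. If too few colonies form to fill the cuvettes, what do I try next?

Before changing any dose, I should ask which ingredients were actually chosen for these cells. The layer underneath them is simply inherited from mammalian work. An inherited support can be wrong for its new occupants while looking perfectly healthy, and since it is in every dish, no comparison among my dishes would expose it.

So a poor harvest could easily send me off ordering more eggs, when it is the MEFs that limit the yield. Chicken blastoderm largely differentiates on them in this medium, even with both inhibitors. It does far better on STO, another mouse fibroblast. I have no explanation for that, and the evidence is from one laboratory, but it tells me where to start.

I will switch to STO, and may as well do so from the outset. I'll give it two hours in 10 µg/mL mitomycin C, wash it, and freeze enough for derivation and passaging. Aliquots go onto gelatin the day before use. Both inhibitors stay, and FGF2 stays at 4 ng/mL, since 10 or 20 ng/mL makes passaging worse. With only several passages available, I'll book the electroporator for passage two and derive new cultures for each round.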